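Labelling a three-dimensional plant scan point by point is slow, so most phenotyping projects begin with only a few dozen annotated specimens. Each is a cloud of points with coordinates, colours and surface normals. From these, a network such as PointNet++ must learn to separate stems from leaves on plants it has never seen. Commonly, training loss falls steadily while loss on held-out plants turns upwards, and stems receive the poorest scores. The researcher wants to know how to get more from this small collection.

A standard remedy is jitter, the random displacement of training points. Intuition says that it should imitate the instrument and stay smaller than a stem is wide. Yet such small movements leave every organ almost exactly where it was, and a network that has memorised a few dozen layouts can go on using them.

Useful jitter may be ten or more times larger. At roughly a twentieth to a tenth of plant height, organs lose their recognisable shapes, but stem F1 can improve by something like 15 points. Each displaced point still has its original colour and normal, and the network probably learns to depend on these once position becomes unreliable. That explanation is untested and the supporting evidence is limited, so the strength should be found by a search on your own plants.

Begin by scaling each plant to unit height and computing its normals. On every loading of a training cloud, replace each coordinate x with x + σz, where z is a newly drawn, independent standard normal value. Switch off any clipping in the software. Colours, normals and labels stay as they were, and evaluation clouds receive no noise.

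Train with σ = 0, 0.02, 0.04, 0.08 and 0.12, using several seeds for each. Appearance is no reason to drop a candidate. Judge by mean validation stem F1, since averaging over classes hides much of the effect. Continue upwards while the score rises, and settle within the range where it levels off, regarding differences of two or three points as ties. Finally, make sure that held-out loss no longer turns upwards, and confirm the choice on plants that played no part in it.

Fresh subsampling in each batch and rotation about the vertical also deserve testing, as do leaf rotation and leaf swapping when individual leaves are labelled. Any method that resamples should be measured against resampling alone. Expect that benefits may diminish when methods are combined, training stops early or data are plentiful. Where coordinates are the only input, or normals are recalculated from displaced points, heavy jitter may be harmful, and small values belong in the search.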